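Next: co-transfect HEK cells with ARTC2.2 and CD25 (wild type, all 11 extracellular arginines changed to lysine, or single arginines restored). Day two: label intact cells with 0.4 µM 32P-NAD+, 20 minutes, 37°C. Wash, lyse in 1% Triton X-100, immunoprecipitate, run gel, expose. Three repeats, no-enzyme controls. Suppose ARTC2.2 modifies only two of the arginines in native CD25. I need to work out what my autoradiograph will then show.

I'm following the label first. ARTC2.2 transfers radioactive ADP-ribose from NAD+ onto extracellular arginines, and lysine is not an acceptor. NAD+ stays essentially outside intact cells, and washing before lysis removes most free substrate, so the signal should represent surface CD25.

My first worry is that eleven substitutions could prevent surface delivery or spoil the antibody's epitope, making a blank lane meaningless. Arginine to lysine preserves charge, though, and these residues are mostly likely to be exposed, while the disulphides supporting the fold remain. Erasing the pattern would take a severe defect, whereas modest expression changes seem likelier. Labelling of any single restoration would itself show that this background reaches the surface. Surface staining and a blot of the precipitate would let me compare intensities fairly.

Could a normally unused arginine become a target once the others are gone? That would require newly exposed structure or substantial relief from competition. Conservative substitutions make the former unlikely, and the enzyme still has many other surface proteins to modify, so removing two sites should barely redirect it.

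I therefore expect a broad radioactive band at roughly 50 to 60 kDa for wild type, and essentially none there for the all-lysine mutant or the no-enzyme controls. The two constructs restoring a true target should each regain the band, while the other nine stay at background. Each positive will probably be weaker than wild type, with their signals roughly adding up to it after normalising for surface CD25, although the two need not be equal.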